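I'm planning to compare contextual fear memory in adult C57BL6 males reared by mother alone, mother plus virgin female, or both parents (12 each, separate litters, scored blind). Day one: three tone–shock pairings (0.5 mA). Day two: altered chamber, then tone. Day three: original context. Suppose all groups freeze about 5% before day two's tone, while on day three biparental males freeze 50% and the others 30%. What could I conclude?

The number I'd look at first is that 5% freezing in the altered chamber before the tone. Freezing can reflect general anxiety as well as memory, and rearing could plausibly change anxiety, so might the biparental males just be readier to freeze anywhere? If that explained a 20-point gap, I'd expect some sign of it on day two, when they have already been shocked, are handled again and land in an unfamiliar chamber. Yet they freeze as little as everyone else, with plenty of room to go higher. The difference appears when they return to the place where they were shocked, so general anxiety is a poor explanation.

The design supports that comparison, too. Separate litters make the twelve animals per group independent, scoring is blind, and everyone gets the same training and test order. The virgin female group is informative because it matches the mother-only group, which suggests that simply having a second adult in the cage isn't enough.

So, assuming the gap holds up against the variation between animals, I'd conclude that biparentally reared males show stronger contextual fear memory as adults, 50% freezing against 30%, and that a virgin female doesn't reproduce the effect of the father's presence. Your day-two tone scores will then tell you whether the enhancement is particular to context or extends to cued fear as well.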